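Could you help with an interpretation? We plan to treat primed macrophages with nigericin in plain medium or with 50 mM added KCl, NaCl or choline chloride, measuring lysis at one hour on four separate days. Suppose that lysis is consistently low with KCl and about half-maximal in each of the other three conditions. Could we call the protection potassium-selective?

Your comparison rests on substantial additions that are meant to do nothing. If such a control acts in the treatment's direction, it narrows the gap and conceals a real effect. This happens when amoebae attack intestinal cells: 50 mM NaCl or choline chloride itself blocks most killing, so selectivity has to be sought by titration.

For that to affect you, however, the control salts would have to reduce lysis. In your supposed result, two different salts both match plain medium, at a level where a fall would be easy to see. So yes, you could report potassium-selective protection at 50 mM, consistent with a role for efflux. The single-dose comparison would be enough.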